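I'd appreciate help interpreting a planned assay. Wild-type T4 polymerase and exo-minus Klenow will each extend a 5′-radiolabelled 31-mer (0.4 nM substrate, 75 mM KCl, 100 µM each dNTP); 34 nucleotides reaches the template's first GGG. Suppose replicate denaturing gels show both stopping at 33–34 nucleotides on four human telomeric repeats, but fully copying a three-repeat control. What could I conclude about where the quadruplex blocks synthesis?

I picture the template first, waiting in 75 mM potassium. With four telomeric repeats, it can fold on itself within seconds or so, and it should spend most of its time folded at ordinary reaction temperatures. Three repeats cannot form the usual intramolecular quadruplex, and at 0.4 nM a strand will rarely find a partner. The polymerase therefore adds two or three nucleotides and meets either a folded obstacle or an open track. Once the reaction is quenched, the primer's length preserves that encounter even though the gel unfolds everything.

While T4 polymerase waits at the obstacle, I wonder whether its exonuclease chews the primer back and makes the stop look too early. It probably does remove nucleotides, but 100 µM dNTPs let it replace them rapidly, so it idles near the barrier. To mislead me, it would have to advance several nucleotides into the repeats and then retreat. Exo-minus Klenow cannot erase its progress that way, and it stops at the same lengths. Trimming might alter the balance of the 33 and 34 bands, but it cannot explain their shared position.

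I would conclude that the quadruplex blocks both enzymes at its near edge, on the template's 3′ side, at or within about a nucleotide of the first GGG, with no appreciable synthesis into the folded structure. Full copying of the three-repeat control supports folding as the cause, since both enzymes can evidently copy the repeat sequence itself.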